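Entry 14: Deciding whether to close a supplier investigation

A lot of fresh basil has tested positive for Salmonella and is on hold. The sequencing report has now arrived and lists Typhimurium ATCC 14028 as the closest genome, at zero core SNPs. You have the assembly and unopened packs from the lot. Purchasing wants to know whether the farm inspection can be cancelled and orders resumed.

Keep the investigation open. Closing it would assume that the testing laboratory contaminated the sample, yet this control strain has descendants on produce and in livestock that can match its core genome exactly. A real farm source could go unnoticed.

First, obtain control-strain records from every laboratory that touched the basil. If none holds the strain, contamination there is unlikely. If someone handled it alongside your sample, contamination becomes more plausible.

Next, send unopened packs to an independent laboratory that uses a different control. Recovering the organism again supports its presence in the product, although a negative result can reflect patchy distribution. Resequencing the existing isolate cannot exclude earlier contamination.

Have the assembly cleared of stray DNA and sequencing controls, then compared with the reference. Engineered markers point to laboratory origin, while newly gained natural plasmids or prophages lean towards outside circulation. Most isolates have neither.

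Finally, verify where and when related isolates were collected, and review the farm's water and animal exposures.

Until that evidence supports a decision, maintain the hold and tell purchasing that the source is unresolved.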